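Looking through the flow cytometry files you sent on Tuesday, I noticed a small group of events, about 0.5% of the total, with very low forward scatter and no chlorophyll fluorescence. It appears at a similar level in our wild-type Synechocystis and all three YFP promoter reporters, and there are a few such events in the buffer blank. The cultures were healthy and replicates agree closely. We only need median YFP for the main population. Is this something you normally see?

Yes, that's normal background. Tiny events without chlorophyll are most likely cell debris and particles from the medium or buffer, which fits with a few appearing in the blank. They're equally common in the wild type, so they aren't related to your reporters, and at 0.5% they would barely move a median even if left in.

There's no need to rerun anything. Gate on the chlorophyll-positive main population using forward scatter against red fluorescence, apply the same gate to every sample, and report median YFP with the wild type as your autofluorescence baseline.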